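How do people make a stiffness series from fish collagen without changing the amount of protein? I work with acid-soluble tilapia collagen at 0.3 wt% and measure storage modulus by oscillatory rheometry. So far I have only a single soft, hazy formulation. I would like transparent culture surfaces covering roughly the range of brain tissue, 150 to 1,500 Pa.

When this collagen is gelled straight from acid with EDC and NHS, fibril formation is suppressed and chemical crosslinks supply the stiffness. The crosslinker dose therefore sets the modulus while the gel stays clear. Skip your neutralizing buffer, since it encourages the fibrils that cause haze.

The key choice is to use one mole of NHS for every ten of EDC. Common coupling recipes call for five to ten times that much NHS, which makes the response lose linearity here. Leaving NHS out costs you half to two thirds of the stiffness.

With that proportion fixed, vary final EDC from 22 mM, for roughly 150 Pa, to 100 mM, for roughly 1,500 Pa. Higher doses reach a plateau without softening the gel, whereas 10 mM leaves a thin, unstable layer.

Combine ice-cold pH 3 collagen with ice-cold crosslinkers at constant NaCl, pour promptly, set overnight at 25 °C and wash in PBS six times for 40 minutes each. The supporting evidence is narrow, so verify your lot on the rheometer at 22, 50 and 100 mM.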